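Weak labelling seems to call for more reagent, but that reading can be backwards. When ketones in river organic matter are converted to amines for mass spectrometry, a large reagent excess gives almost as little product as an underdose. Nobody knows why. The general point is that output can fall on both sides of an optimum.

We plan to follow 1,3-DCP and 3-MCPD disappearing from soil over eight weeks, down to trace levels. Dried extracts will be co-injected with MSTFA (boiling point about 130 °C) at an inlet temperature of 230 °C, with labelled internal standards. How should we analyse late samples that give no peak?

Those non-detects will depend on a strongly driven reaction that has never been compared with a milder one, and overdriving can mimic scarcity.

| Ketone labelling | Soil analysis |
|---|---|
| Reagent dose | Inlet temperature |
| Amine signal | Silyl derivative peak |
| Cause unknown | MSTFA probably swept out early |

Peaks could disappear prematurely, making the soil seem clean too soon.

Settle the injection before the statistics. An inlet near 100 °C, cool enough to retain MSTFA, can outperform 200–250 °C, although apparent yields reach only about 35–45%. A 2 °C/s ramp from 60 to 250 °C, with 120 seconds splitless, can give roughly 50–85%. Findings vary among laboratories, so scan from 50 to 250 °C, judging raw areas instead of internal-standard ratios. Verify the reporting limit with spiked soil, and treat missing peaks as below that limit, never as zero.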